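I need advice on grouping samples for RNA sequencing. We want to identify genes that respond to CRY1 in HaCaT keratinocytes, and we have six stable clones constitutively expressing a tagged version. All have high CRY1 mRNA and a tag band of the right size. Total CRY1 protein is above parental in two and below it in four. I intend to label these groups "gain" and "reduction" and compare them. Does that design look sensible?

Low totals can arise because CRY1 shuts down its own gene and depletes the PER proteins that preserve it. Your "reduction" clones may therefore have increased activity, and your comparison could cancel the very responses you want. That explanation is not firmly established, so measure DBP mRNA in all six first. Put every clone with reproducible repression into one increased-activity group, with no requirement for extra total protein, and leave out nonresponders. Sequence that group against parental and empty-vector cells, treating independent clones as your replicates.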